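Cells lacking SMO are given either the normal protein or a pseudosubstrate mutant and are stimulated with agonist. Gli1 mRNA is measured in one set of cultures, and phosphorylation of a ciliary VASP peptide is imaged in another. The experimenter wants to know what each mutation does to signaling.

Reporter signal reflects phosphorylation minus dephosphorylation within cilia. Gli1 induction requires sufficient PKA inhibition plus every subsequent step. Failure of that combined requirement does not identify which part failed, so absent Gli1 cannot imply high phospho-VASP.

Therefore, predict and measure each output separately against null and wild-type cells. Expect W622A/R632A/R633A to suppress the reporter without inducing Gli1, for reasons still unresolved. For weakened suppression, use A635S, designed to change the pseudosubstrate into a substrate. Findings differ between labs, so check both mutants yourself at matched ciliary SMO levels.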